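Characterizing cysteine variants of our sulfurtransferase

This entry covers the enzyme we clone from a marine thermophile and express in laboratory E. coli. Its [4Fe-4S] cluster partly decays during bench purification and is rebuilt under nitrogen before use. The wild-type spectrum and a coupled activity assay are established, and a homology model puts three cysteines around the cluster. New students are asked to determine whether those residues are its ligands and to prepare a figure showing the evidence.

1. Construct three single, three double and one triple alanine variant. One substitution may leave about two-thirds of the activity after reconstitution, so singles alone can neither exclude a ligand nor provide a dependable negative control.
2. Scan every protein immediately after purification, with air exposure matched to wild type. Do not skip this step, because it gives the clearest spectral evidence against a single variant and cannot be done once the sample is reconstituted.
3. Divide A410 by A280, then divide that number by the corresponding wild-type number. This estimates relative occupancy while correcting for protein concentration. A single variant may reach only about half.
4. Reconstitute all samples by the same recipe, desalt, and scan at one concentration. Singles may now overlap wild type, probably because surplus iron and sulfide fill the weakened site. Include the triple, our candidate cluster-free control, to measure nonspecific absorbance.
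5. Run enzyme titrations and time courses. Outside its linear range, the coupled assay can make different activities look alike.
6. Compare activities at equal loading, replicating enough to resolve a 30% reduction. Use more variant only after a weak pilot, since overloading an active variant can hide its defect.
7. If the model shows another cysteine nearby, mutate it separately and with the adjacent ligand. A marked extra loss suggests that it takes over coordination.
8. Check folding in the doubles and triple, because unfolding also destroys activity. Obtain iron and sulfide contents and EPR spectra, because absorbance does not identify cluster type.
9. Show the spectra from before and after reconstitution side by side, with all activities on a shared axis. The case for the ligands rests on the early defect and a stepwise decline toward the triple.

These rough expectations rest on little evidence, and many iron-sulfur enzymes are inactivated by one substitution, so check them in your pilot. Test function in cells separately.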